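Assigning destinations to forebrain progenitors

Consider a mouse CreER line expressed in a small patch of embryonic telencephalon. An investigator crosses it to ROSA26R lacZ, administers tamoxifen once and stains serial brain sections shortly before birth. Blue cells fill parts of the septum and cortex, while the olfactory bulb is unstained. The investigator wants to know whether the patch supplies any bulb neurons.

Check Cre timing and efficiency before interpreting the blank, comparing pulses on successive days. Unrecombined descendants are invisible, and ROSA26R labels most adult forebrain neurons when suitably driven. If absence matters, also cross the driver to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter that omits progenitors, and match treatment, age and section levels. Label unique to Tau suggests a false negative. Qualitative evidence indicates unexplained ROSA26R gaps in Fgf8-CreER and Fgf17-CreER lineages, even prenatally, but laboratories differ, so test your own lineage. An unstained bulb alone means only that no contribution was detected.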